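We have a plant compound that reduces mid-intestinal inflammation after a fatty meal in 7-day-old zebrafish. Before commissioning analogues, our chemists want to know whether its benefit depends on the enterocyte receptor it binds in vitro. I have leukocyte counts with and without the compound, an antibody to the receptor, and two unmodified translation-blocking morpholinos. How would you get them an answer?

Test whether the compound still protects after you lower the receptor by immersion. Injecting eggs would leave little activity by assay day, but the pinocytic cells of the mid-intestine absorb enough plain morpholino from swallowed water to reduce expression.

On day six, place siblings in 20 µM receptor or control oligo. After 24 hours, divide each group between compound and vehicle and give the meal, maintaining the oligo until scoring. Include unfed controls. Allow about 48 hours of exposure if the receptor is stable.

Few targets have been validated this way, so use your antibody to measure depletion in the uptake segment, located with a fluorescein-tagged oligo. Count leukocytes there too.

For each oligo, calculate protection as the mean vehicle count minus the mean compound count. Reduced protection after knockdown supports receptor dependence, provided the meal still causes inflammation. Before ordering analogues, confirm this with your second morpholino, a dose series and a fluorescent-microsphere feeding check.

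Preserved protection is inconclusive, because some receptor remains in these cells and other tissues keep theirs.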